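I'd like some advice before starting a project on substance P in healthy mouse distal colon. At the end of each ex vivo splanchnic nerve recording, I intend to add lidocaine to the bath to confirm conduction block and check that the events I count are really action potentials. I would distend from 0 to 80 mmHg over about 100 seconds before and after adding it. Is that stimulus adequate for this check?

Each spike in your recording is an action potential that has travelled along an axon from the colon wall to the electrode. Substance P can influence how many spikes are generated, but all of them need conduction to be recorded.

The choice of ramp matters for drugs aimed at substance P itself. In isolated mouse colon, a quick rise to 80 mmHg shows no detectable inhibition by aprepitant or cromolyn, whereas each takes about a third off the response to filling at 1 mL/h to 120 mmHg. Use that longer, higher ramp, with vehicle and aprepitant groups, when your project reaches such drugs.

Lidocaine blocks the voltage-gated sodium channels that carry the impulse, so it works whether or not substance P contributes. Confirm that your brief ramp gives a repeatable response, apply lidocaine at your usual blocking concentration, let it equilibrate, and distend again with the same spike threshold. Genuine nerve spikes should disappear. Keep the 100-second ramp for this check.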